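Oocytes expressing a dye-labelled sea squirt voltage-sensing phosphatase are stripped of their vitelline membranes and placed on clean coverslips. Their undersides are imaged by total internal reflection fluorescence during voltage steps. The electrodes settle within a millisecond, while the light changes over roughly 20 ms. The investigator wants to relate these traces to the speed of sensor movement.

A contact of radius a has capacitance proportional to Ca², where C is capacitance per area. Saline of resistivity ρ in a gap h contributes resistance proportional to ρ/h. Multiplying, with a geometric factor, gives τ ≈ ρCa²/(6h). For a 200 µm radius, expect roughly 10 ms at 5 nm and 1 ms at 50 nm.

Height therefore matters, and merely preventing adhesion is insufficient. Create a wet spacer within the 100 nm illuminated layer by soaking clean glass for 30 minutes in the polycation polyethylenimine (750 kDa, about 8.6 mg/mL in saline), then rinsing. Its thickness is unknown, so verify charging with di-8-ANEPPS before recording again.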